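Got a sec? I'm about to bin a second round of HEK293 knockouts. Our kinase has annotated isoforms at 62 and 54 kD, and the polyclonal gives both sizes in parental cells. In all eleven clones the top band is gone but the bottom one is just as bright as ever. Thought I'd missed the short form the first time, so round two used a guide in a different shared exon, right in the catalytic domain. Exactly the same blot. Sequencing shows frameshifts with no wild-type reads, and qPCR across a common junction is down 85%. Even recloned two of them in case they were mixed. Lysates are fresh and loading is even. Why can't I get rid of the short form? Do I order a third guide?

Don't order a third guide, and keep the clones. The 54 kD band is almost certainly an unrelated protein that your polyclonal recognizes. Frameshifts in two different shared exons should hit both isoforms, and a real product would hardly stay at full brightness with the transcript down 85%. The short isoform may not even be expressed in HEK293.

To confirm it, I'd do the following:

1. Blot parental cells and two clones from each round with an antibody against a different shared epitope, ideally a knockout-validated monoclonal. Signal in the parentals and none in the clones is your quickest answer.
2. If there's no second antibody, treat parental cells with an siRNA pool against shared exons and blot at 72 hours. The top band should fade while the bottom one stays put.
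3. If the lower band does respond, or the second antibody sees it in the clones, run RT-PCR across the targeted exons to look for in-frame skipping. Targeted mass spectrometry is the fallback if it remains ambiguous.

A peptide block won't settle this, since it can remove cross-reacting bands too.

Freeze two or three clones from each guide, as together they give you a good control for off-target effects. If the kinase has a known substrate, loss of its phosphorylation and rescue by re-expression would round out the validation.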